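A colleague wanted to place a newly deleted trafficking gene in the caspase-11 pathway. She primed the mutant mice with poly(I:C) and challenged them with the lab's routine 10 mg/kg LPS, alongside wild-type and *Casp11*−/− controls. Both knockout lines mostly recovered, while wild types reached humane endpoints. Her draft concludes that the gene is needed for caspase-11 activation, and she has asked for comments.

First establish a challenge that primed *Tlr4*−/− mice cannot withstand. Priming can leave TLR4 necessary at your routine dose, so defective TLR4 signaling could explain your mutants equally well.

Try doses near 25 mg/kg in PBS, treating this single-colony value as a guide, and follow animals past the second day. Use the lowest that dependably produces humane endpoints without TLR4 while leaving *Casp11*−/− mice some advantage. Most of those will probably succumb too, which is no reason to reduce it. Then retest your deletion, ideally also on a *Tlr4*−/− background, before assigning a pathway.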